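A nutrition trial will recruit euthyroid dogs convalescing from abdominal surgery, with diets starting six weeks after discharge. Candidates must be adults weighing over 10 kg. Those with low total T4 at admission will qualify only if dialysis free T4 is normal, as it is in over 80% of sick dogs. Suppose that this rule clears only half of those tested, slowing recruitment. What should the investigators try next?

A good answer notices that the expected yield describes a broad population, whereas the rule operates on a group already flagged by a related measurement. Failures cluster in such a group, so its yield is below the overall average. Dogs with normal total T4 raise the quoted figure but never take this second test. Clearing only half therefore need not imply faulty measurement or widespread hypothyroidism, and the rule may be discarding eligible dogs.

The investigators should first replace their expectation with a range: 41% to 97% of sick euthyroid dogs with low total T4 have normal dialysis free T4. Not every laboratory finds a shortfall, results can depend heavily on measurement conditions, and the explanation remains open. They should therefore check their own laboratory's record for this subgroup. Simply switching assays would not reveal which dogs are euthyroid.

They should then postpone the eligibility decision, because low free T4 during illness is not diagnostic. Total and free T4 should be repeated at the same laboratory after recovery, two to four weeks after discharge. Dogs whose results normalise can still start the diet at six weeks.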